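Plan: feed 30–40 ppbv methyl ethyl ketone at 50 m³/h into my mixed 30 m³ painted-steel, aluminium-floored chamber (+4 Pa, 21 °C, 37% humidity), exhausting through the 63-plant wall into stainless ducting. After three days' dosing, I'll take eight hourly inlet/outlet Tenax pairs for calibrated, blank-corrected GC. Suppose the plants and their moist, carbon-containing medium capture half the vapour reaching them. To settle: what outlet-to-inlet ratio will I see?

Follow a ketone molecule in from the inlet. It spends an average of 36 minutes in the chamber, given 30 m³ and 50 m³/h, and may stick to the paint or floor before reaching the plants. Early on, that would look like extra removal. By the time you sample, though, there have been 120 air changes, and reversible uptake of such a volatile compound should be largely balanced by release. To lower your ratio from 0.50 to 0.45, the surfaces would still have to retain a tenth of the feed, roughly 0.5 mg every hour, which is unlikely after three days.

The molecule might instead escape through a leak. At +4 Pa, however, leakage is outward and carries air at the chamber concentration, so it reduces the flow through the plants without diluting what reaches them. Because the plant wall is the exhaust route, the molecule meets it once, and treated air does not return to the room. It then has your assumed even chance of capture, followed by a brief passage through stainless ducting.

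Finally, it must stay on the Tenax until analysis. Methyl ethyl ketone is only moderately retained, so large samples could break through, particularly in the damper outlet air. But Tenax takes up little water, and a litre contains roughly 100 ng at the inlet, which is ample for GC. Samples of about a litre on standard tubes, kept free of condensation, should therefore preserve the ratio.

You should see an outlet-to-inlet ratio of about 0.5. The chamber will sit near the inlet concentration, and the wall will halve it, giving about 15–20 ppbv at the outlet for 30–40 ppbv going in.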